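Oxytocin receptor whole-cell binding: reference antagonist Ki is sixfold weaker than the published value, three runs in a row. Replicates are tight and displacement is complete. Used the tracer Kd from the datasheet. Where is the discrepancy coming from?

My first suspect is the datasheet Kd, which was probably measured under different conditions, often on membranes. However, it only explains a weak Ki if the tracer binds more tightly in your assay than stated. Since Ki = IC50/(1 + [tracer]/Kd), a sixfold error also requires tracer at five times its true Kd or more. If that is implausible, move down this list.

1. The Kd or tracer concentration is wrong. Run saturation binding on your cells with the same buffer, temperature and timing, verify the tracer stock, and recalculate your existing results.

2. There is less free antagonist than you think. A shared bad stock gives reproducible errors, and both peptide and lipophilic antagonists can stick to plastic. Make fresh stock, allowing for salt and peptide content, and dilute in low-binding plastic using serum-free buffer with 0.1% BSA.

3. The cells are depleting the ligands. If more than about 10% of added tracer is bound, or receptor concentration approaches the antagonist's Ki, use fewer cells or a larger volume.

4. Binding hasn't reached equilibrium. A slowly equilibrating antagonist looks weak at early times, especially if tracer goes in first. Add them together and extend the incubation until the IC50 stops moving. Agonist tracers can also internalize, so use those at 4°C and allow longer.

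5. The published value isn't comparable. Some oxytocin antagonists differ substantially between human and rodent receptors, so check the species, along with the preparation, tracer and magnesium concentration.

Check the paper and, if your readout allows, the fraction of tracer bound today. Then run the saturation curve alongside competition with old and fresh antagonist, at your usual incubation time and three times longer. Include a second reference ligand, because a shared shift points to the assay, while an isolated one points to the compound.

If the gap survives those checks, report your Ki with the measured Kd and conditions, and express test compounds relative to the reference.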